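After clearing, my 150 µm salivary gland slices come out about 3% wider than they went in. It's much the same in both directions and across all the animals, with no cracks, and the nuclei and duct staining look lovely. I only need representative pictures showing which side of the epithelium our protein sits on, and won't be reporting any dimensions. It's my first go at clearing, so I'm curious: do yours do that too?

I don't have slices of my own, but yes, a small size change is normal after clearing, and 3% is very modest. Many water-based methods swell tissue a little, while solvent-based ones usually shrink it. Even expansion with intact nuclei and ducts won't change which side of the epithelium your protein sits on, so keep your protocol and go ahead with the pictures.

Mount the slices in the final clearing solution with a spacer of about 200 µm so the coverslip doesn't squash them. For the figure, choose ducts cut squarely across with an open lumen, and show a single optical section with the nuclear channel included, since a full projection can blur apical and basal staining together.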